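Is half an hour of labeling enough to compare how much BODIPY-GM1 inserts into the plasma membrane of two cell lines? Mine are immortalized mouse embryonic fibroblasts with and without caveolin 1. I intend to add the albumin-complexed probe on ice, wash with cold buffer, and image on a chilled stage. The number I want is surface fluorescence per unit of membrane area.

Yes, that suits your question. The time to worry about short labeling is when you want to learn how these cells sort added lipid internally. In some lines of this kind, the knockout gathers glycosphingolipid in late endosomes or lysosomes over hours at 37 °C, although early uptake looks ordinary. Not every lab sees this, so a sorting project would have to verify it with a 3-hour load and a 1-hour chase.

Your cells stay cold from labeling through imaging. Endocytosis is essentially stopped, so intracellular sorting contributes nothing to the signal. A long, warm incubation would move probe inside and make insertion harder to measure.

Chill both lines before adding the same probe preparation, and match their density, labeling time and washes. Use identical microscope settings, avoid saturating the detector, and subtract the background from unlabeled cells. Confirm that fluorescence stays at the cell surface, then measure equivalent membrane regions in each line. Go ahead with 30 minutes on ice and report the result as plasma membrane labeling.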